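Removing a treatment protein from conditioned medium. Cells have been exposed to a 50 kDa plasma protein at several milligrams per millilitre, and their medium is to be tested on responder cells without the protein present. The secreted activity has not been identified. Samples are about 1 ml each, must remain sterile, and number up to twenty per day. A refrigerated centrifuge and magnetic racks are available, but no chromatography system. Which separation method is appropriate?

Centrifugal ultrafiltration is the appropriate first method. A 10 kDa regenerated cellulose membrane retains a 50 kDa protein well and allows twenty samples to be processed in one or two spins. A 30 kDa membrane risks leakage, and magnetic immunodepletion beads have too little capacity for milligram loads.

1. Prerinse 2 or 4 ml devices with sterile medium to remove glycerol.

2. Clear the samples of cells, then filter at 4°C, typically at 4,000 g in a swinging bucket for 20 to 40 minutes.

3. Sterilise the filtrate through a small, low-binding 0.22 µm filter, since most devices are not sterile.

4. Confirm removal by ELISA, and process untreated conditioned medium and cell-free medium containing the protein as controls.

The limitation is that most cytokines, vesicles and protein-bound lipids are also retained. Because the activity is unidentified, first compare filtrate, retentate restored to its starting volume, and unfractionated medium, each against its cell-free control.

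If the activity is retained, use a high-capacity affinity resin against the treatment protein in spin columns. Where none exists, treat the cells, wash thoroughly and collect into fresh medium, provided secretion continues after washout.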